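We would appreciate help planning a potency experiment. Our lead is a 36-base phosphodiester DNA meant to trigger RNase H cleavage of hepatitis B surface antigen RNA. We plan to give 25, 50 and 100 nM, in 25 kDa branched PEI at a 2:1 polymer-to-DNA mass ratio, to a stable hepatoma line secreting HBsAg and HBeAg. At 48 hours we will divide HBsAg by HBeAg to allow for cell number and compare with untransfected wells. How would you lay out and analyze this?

Add a non-targeting 36-base phosphodiester strand, complexed with your PEI at 2:1, and make it the baseline for potency. Complexes of this kind can bring HBsAg down to around 40-50% of untransfected levels by themselves while sparing HBeAg and viability. Your proposed ratio could thus make an inactive lead look both potent and selective. Wells containing PEI alone, uncomplexed oligo or PEI with plasmid cannot stand in, because the activity requires short DNA and polymer together.

Second, run that strand at 25, 50 and 100 nM beside the lead, with replicate untransfected wells on the same plate. Do not count on the lowest concentration being clean, as suppression by DNA this long can be nearly level across doses. Swapping in a fresh scrambled sequence is unlikely to remove it either.

Third, deliver both strands with a chemically different reagent and check uptake using a dye-tagged oligo. If its non-targeting wells remain near untransfected levels, use that reagent for the potency work.

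Fourth, calculate 100 × (1 − T/C) at every concentration, taking T as HBsAg with the lead and C as HBsAg with the non-targeting complex. For illustration, T at 10% of untransfected and C at 50% would give 80% specific knockdown, although the apparent figure is 90%. Present T and C as well, since the calculation holds only if the two effects multiply.

Fifth, measure the target transcript by RT-qPCR. RNase H cleavage should lower it relative to the non-targeting complex in either carrier. A fall confined to secreted HBsAg and to PEI suggests activity of the complex.

Finally, report HBeAg separately unless you have shown that it is stable. These complexes can lower it in some models, and the viral transcripts overlap, so your lead might lower it too.

My estimates rest on limited evidence, largely from a single cell line. Your control wells will supply the figure to use.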